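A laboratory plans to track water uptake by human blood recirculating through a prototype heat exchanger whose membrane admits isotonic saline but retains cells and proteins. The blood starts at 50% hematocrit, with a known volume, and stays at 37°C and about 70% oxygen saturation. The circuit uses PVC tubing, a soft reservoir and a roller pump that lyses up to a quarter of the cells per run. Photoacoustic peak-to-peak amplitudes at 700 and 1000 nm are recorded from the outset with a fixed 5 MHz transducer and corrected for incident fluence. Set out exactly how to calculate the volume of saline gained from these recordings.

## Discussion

Hemoglobin stays in the circuit even when cells burst, so the saline gained equals V0(C0/C − 1), where V0 is the starting volume and C is total hemoglobin concentration. The tempting step is to replace C0/C with the ratio of initial to current amplitude. That requires the initial blood to be a fair reference for later blood.

Temperature and saturation are controlled, and 5 MHz wavelengths are far too long to resolve individual cells. Lysis, however, changes light transport. It removes scatterers and raises the refractive index of plasma toward that of the remaining cells. Scattering strongly shapes the light distribution in whole blood at these wavelengths, so losing a quarter of the cells could appreciably change the amplitude with no saline gained. Correcting for incident fluence does not remove this internal effect.

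Dividing one wavelength by the other might cancel some of it, but would also cancel most of the dilution signal. Hemoglobin dominates both absorptions, with water supplying only about a tenth at 1000 nm, and small saturation drifts could swamp what remains. The two amplitudes alone are therefore unlikely to separate dilution from lysis reliably, although the size of the bias needs measuring.

The calculation should use an empirical calibration. In the same tubing and geometry, at 37°C and 70% saturation, prepare the starting blood at known saline dilutions crossed with lysed fractions from zero to 25%. Normalize each amplitude to its undiluted, unlysed value, and fit it against C/C0 and lysed fraction.

During runs, take small timed samples for plasma hemoglobin P, hematocrit H and total hemoglobin, giving the lysed fraction as P(1 − H)/C. Interpolate that fraction between samples, find the C/C0 that best fits both normalized amplitudes, and calculate V0(C0/C − 1), allowing for withdrawn blood. If only the recordings exist, the result should be reported as an apparent gain with an unknown hemolysis bias.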